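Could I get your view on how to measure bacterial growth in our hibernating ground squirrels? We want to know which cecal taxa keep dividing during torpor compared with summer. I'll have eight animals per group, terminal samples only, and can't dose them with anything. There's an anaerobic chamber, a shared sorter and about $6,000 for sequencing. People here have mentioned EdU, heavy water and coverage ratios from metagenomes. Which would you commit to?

I'd commit to coverage ratios. They need no dosing or incubation, whereas EdU and heavy water would measure activity in a tube, and EdU misses some taxa.

Flash-freeze cecal contents immediately, recording body temperature and time into the torpor bout. Your budget should cover 16 metagenomes at roughly 10 Gb each, but get a quote. Assemble genomes from your own samples and run CoPTR or iRep, expecting estimates for abundant taxa with about fivefold coverage or better.

The catch is that cold can stall replication midway, so a high ratio during torpor doesn't prove division. Add cell counts per cecum, and incubate fresh aliquots anaerobically with heavy water at torpor temperature and 37°C. Bank those for Raman or isotope analysis to check activity if the ratios stay high.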